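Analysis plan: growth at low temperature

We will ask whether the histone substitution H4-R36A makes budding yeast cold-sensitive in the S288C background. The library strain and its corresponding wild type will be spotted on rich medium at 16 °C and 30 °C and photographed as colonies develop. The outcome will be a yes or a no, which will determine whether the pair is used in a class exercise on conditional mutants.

Judge the mutant against wild type on the same plate, and then compare that gap between temperatures. This matters most because all yeast slow down in the cold, and a mutant that lags equally at both temperatures is not specifically cold-sensitive.

We considered whether the strain needs rebuilding. Some H3/H4 alleles give different growth phenotypes as library strains and on plasmids in a new host, and a phenotype seen in just one version normally needs confirming by fresh integration. However, the cold sensitivity of H4-R36A in S288C holds in library, plasmid and freshly integrated strains. Our question covers only that allele, background and trait, so the library stock will serve.

The work will proceed as follows.

1. Streak both strains from frozen stocks onto YPD and grow them at 30 °C.
2. Start overnight cultures from three colonies of each strain.
3. Adjust each culture to an OD600 of 0.5 and prepare four successive tenfold dilutions.
4. Spot 3 microlitres of each suspension on two YPD plates from one batch, placing mutant and wild type side by side.
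5. Incubate one plate at 30 °C for two to three days and the other at 16 °C for a week or longer. Photograph them when the wild-type colonies reach similar sizes, since equal incubation times would give unequal growth.
6. With the strain names hidden, record colony size and the last dilution showing growth.
7. Repeat on another day, and redo any plate on which the wild type fails to grow.

If the mutant consistently falls further behind wild type at 16 °C than at 30 °C, we will record a yes and use the existing pair in the class.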